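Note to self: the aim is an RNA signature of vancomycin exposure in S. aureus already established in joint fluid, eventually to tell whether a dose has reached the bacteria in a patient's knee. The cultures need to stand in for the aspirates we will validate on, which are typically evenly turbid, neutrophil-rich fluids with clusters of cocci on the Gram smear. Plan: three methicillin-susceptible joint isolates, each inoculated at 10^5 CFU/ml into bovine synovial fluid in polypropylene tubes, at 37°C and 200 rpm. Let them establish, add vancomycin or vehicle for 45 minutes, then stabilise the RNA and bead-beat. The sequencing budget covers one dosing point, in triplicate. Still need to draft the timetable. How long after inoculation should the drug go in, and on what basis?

The drug needs to meet bacteria resembling those in your aspirates, which contain microscopic clusters suspended in fluid. The habitual choice would be mid-exponential phase, judged by optical density, but that convention belongs to broth, where cells stay dispersed and cloudiness tracks their number.

In synovial fluid, S. aureus can bind host proteins and aggregate, so both optical density and colony counts may flatten while biomass rises. Matching the even turbidity of the aspirates would also mislead, because much of that comes from neutrophils, which your tubes lack.

It is tempting to wait overnight so that the culture is properly established. Yet continuous shaking keeps bringing clusters together, and could gather them into a large clump in nearly clear fluid, although results differ between laboratories on how aggregate size changes with time. Its interior would probably be starved and less accessible to vancomycin, diluting a 45-minute response with RNA from cells unlike those you will aspirate. Dosing within the first hour or two has the opposite weakness, since the sparse inoculum will still be adjusting and will yield little RNA.

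The other details worry me less. Methicillin susceptibility does not prevent a vancomycin response, 45 minutes should allow cell wall stress transcription, and bead-beating should cope with small clusters. Missing neutrophils limit the model, but no dosing time repairs that. So the useful window is after growth and clustering begin, while the bacteria remain distributed through the fluid.

I would write in dosing at six hours, on the basis of suspended clusters that resemble the patient smears. Before sequencing, run one pilot with all three isolates in the actual tubes and fluid lot, inspecting and Gram-staining every two hours, and adjust to the latest shared time before visible clumps take over. Confirm that this point yields enough RNA, scaling up the number of tubes if necessary. I am fairly confident in that basis, but six hours itself is only an estimate, because bovine fluid varies.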